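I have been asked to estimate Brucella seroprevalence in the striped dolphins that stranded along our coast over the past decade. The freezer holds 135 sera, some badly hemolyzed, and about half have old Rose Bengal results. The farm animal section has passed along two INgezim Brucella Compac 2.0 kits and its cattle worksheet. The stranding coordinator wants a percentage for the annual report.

The dilution will matter most, so I cannot simply copy the worksheet. Anything that obstructs the kit's antibody counts as inhibition, and concentrated dolphin serum probably does some of that nonspecifically. I could miscall about one unexposed animal in four or five at 1:5, and several percent at 1:10. At 1:40, I risk losing infected ones.

I will start at 1:20, using 5 µL serum and 95 µL diluent per well. Inhibition is 100 × (1 − sample optical density / negative control optical density), and the cut-off stays at 40%.

Because that setting rests on few confirmed infections, I need to verify it. My strandings cannot serve as negatives. I will request dozens of sera from previously seronegative aquarium dolphins without wild contact or compatible illness, along with culture-confirmed positives. Both sets will go on in duplicate at 1:5, 1:10, 1:20 and 1:40. Of the dilutions that flag no negatives, I will keep whichever catches the most positives.

Rose Bengal misses some infections, so it cannot overrule the ELISA. I will report exposure with a confidence interval and label the dilution provisional.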